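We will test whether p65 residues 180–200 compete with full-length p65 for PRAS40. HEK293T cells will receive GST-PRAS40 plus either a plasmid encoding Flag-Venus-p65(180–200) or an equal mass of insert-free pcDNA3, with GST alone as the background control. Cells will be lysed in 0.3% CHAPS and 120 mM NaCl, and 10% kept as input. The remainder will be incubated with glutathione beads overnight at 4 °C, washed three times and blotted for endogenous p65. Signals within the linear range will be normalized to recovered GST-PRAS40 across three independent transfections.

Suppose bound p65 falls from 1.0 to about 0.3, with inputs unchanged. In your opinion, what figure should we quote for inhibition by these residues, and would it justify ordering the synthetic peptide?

Going from 1.0 to 0.3 gives us a 70% drop, so let's ask what else differs between the two arms. One expresses roughly 27 kDa of Venus attached to our 21 residues, while the other carries an empty vector.

Could Venus be doing the blocking? To remove most of the binding on its own, it would need appreciable affinity for PRAS40 or p65. Venus is a compact, generally inert protein, and we have no particular reason to expect it to bind either. Size alone does not make a freely diffusing protein a competitor. Its bulk could add some obstruction once the fragment has docked, but the fragment would still be supplying the recognition. That could affect how well a free peptide performs, while being an unlikely explanation for the whole result.

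Could the extra expression simply reduce our bait or prey? A translated insert does burden cells more than empty pcDNA3. However, the inputs are unchanged, we normalize to recovered GST-PRAS40, and the signals are linear. A supply problem large enough to cut binding threefold would be visible. The overnight incubation does allow complexes to re-equilibrate, so our number describes competition under these pull-down conditions and at this expression level.

We should quote about 70% inhibition of p65 co-precipitation by Flag-Venus-p65(180–200) relative to empty vector, after subtracting GST background and with the spread across the three transfections. The likeliest reading is that these residues compete for PRAS40, and that justifies ordering the peptide with a scrambled control. Flag-Venus alone is a sensible addition to the next pull-down, but the order need not wait for it. We should titrate the peptide in lysate first, since the 70% tells us neither its potency nor whether it enters cells.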